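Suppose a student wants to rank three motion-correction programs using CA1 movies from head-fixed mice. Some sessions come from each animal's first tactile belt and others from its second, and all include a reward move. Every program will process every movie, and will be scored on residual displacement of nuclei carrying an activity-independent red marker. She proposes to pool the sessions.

**1. When would combining first and second belts be misleading?**

It can mislead when the outcome concerns what place fields follow. In one tactile-belt setup, CA1 fields shift toward the reward on the second belt and stay biased after comparable training. Laboratories report differing outcomes, so anyone measuring field anchoring should keep the belts apart and look for the shift in their own mice after matched training.

**2. Does that concern reach this benchmark?**

It does not, because the score comes from a structural marker. A nucleus occupies the same place in the tissue whether its cell fires at a texture or near the reward. Sessions may differ in how much the brain moves, but every program faces the same movies, so those differences are shared.

**3. How should she analyse the scores?**

She needs no additional training group or split by belt order. She should pool the sessions as proposed, compare programs within each movie, account for movies coming from the same mouse and choose the program that leaves the least residual motion.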